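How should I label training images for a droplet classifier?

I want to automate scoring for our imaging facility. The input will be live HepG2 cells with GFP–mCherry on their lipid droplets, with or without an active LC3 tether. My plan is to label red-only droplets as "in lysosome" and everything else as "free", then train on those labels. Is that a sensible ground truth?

Best answer: Those labels will likely teach your classifier to undercount delivery. Tethering in HepG2 cells reduces lysosomal acidity signals and triggers triglyceride export.

Collect images with tagged LAMP1 and a neutral lipid stain in separate channels. For each condition, calculate the share of fully enclosed droplets that your color rule catches. Measure triglyceride in cells and medium as well, since the classifier cannot see exported fat.

Rename your red-only class "acidified". If it misses many enclosed droplets, try training the delivery class on LAMP1 enclosure.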